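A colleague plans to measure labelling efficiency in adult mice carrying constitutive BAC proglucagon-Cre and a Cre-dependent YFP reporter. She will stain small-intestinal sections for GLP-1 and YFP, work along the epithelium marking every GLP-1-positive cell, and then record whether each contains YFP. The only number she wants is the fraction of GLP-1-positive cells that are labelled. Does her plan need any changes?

Her plan is sound. The reason to pause over it is that this driver also labels mesenchymal cells in the villus cores of adult mouse small intestine. Counting only the epithelium hides those cells, which matters when someone claims that the driver is specific or assigns a knockout phenotype to L cells. Those questions require scoring the lamina propria at the age of phenotyping.

Her question, however, starts from cells that contain GLP-1. The denominator is all the GLP-1-positive cells she counts, and the numerator is those among them that also contain YFP. The labelled stromal cells lack GLP-1, so they enter neither number. However many lie beneath the epithelium, her fraction stays the same, and mesenchymal stains would add nothing to it.

She should identify cells in the GLP-1 channel, check each for YFP, and divide the double-positive count by the GLP-1-positive total. Approve the epithelial count as written, with the result reported as the fraction of L cells labelled.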